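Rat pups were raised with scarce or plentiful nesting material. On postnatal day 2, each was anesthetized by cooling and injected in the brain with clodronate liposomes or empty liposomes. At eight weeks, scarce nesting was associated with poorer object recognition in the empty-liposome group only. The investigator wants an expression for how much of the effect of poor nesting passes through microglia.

Every control pup received particles that microglia engulf and may be altered by. Write the stressed-minus-normal difference as D, the effect of stress alone as S, and its interactions with the procedure and liposomes as P and L:

D(uninjected) = S

D(saline) = S + P

D(empty) = S + P + L

Clodronate could erase all three terms, so rescue is possible even when S = 0. Whether P or L matters remains unproven. To find out, add saline and uninjected groups under both nesting conditions. Estimate S directly, P = D(saline) − D(uninjected), and L = D(empty) − D(saline), each with a confidence interval.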